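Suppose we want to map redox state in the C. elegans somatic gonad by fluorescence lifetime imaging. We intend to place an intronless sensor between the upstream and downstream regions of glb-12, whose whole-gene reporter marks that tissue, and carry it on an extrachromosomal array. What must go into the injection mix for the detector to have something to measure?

A lifetime measurement needs photons, and photons need sensor expression. On arrays, glb-12 flanks deliver that expression in the somatic gonad only when accompanied by native introns. Our construct has none, so we must supply them. They work even as separate molecules, so recloning is optional.

It follows that we can amplify intron 1, introns 2–3 and intron 4, then co-inject each product at 2 ng/µL with the linear sensor PCR product at 50 ng/µL. We will check gonad fluorescence against fragment-free lines made with equal total DNA, then image the expressing lines.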